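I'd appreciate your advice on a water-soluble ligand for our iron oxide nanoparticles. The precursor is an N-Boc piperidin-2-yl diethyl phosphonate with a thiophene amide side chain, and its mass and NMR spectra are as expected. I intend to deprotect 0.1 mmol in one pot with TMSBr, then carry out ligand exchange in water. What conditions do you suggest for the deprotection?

Add 3.5 equivalents of 3-mercaptopropyl silica and 6.0 equivalents of triethylamine ahead of your 5.0 equivalents of TMSBr. Bench experience says that you will otherwise get N-alkylated ligand mixed with the one you want.

Keep the precursor and silica under high vacuum for at least half an hour, slurry them in dry acetonitrile, and give the base five minutes to mix in. Add the TMSBr solution dropwise at 0 °C, then allow 12–48 hours at room temperature. After workup, freeze-dry from 0.1 M HCl and use the hydrochloride for ligand exchange.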